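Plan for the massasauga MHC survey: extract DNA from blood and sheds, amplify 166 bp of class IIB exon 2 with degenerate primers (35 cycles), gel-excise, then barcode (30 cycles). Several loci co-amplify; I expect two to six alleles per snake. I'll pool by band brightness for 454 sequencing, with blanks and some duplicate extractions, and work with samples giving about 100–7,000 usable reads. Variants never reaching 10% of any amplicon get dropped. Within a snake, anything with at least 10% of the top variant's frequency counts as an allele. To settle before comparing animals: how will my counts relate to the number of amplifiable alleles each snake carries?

The counts should closely match the number of alleles that amplify reasonably well in each snake, and they can be compared across this range of depths.

The seventyfold spread in reads is the thing to size up, since shallow samples could lose alleles and deep ones could gain false ones. The hardest case for sampling is a snake with six alleles and only 100 reads. With even amplification, each allele gets about 17 reads, the top one gets a little over 20, and the calling threshold is two or three reads. Missing an allele is then vanishingly unlikely. Even a weaker allele making up 10% of the product should give about ten reads and clear the threshold roughly 99% of the time. Only an allele amplifying close to the cutoff will come and go by chance, which could cost an occasional call in the shallowest samples. Depth would become a serious problem with a few dozen reads or with dozens of alleles per snake, and I expect neither.

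At the deep end, 7,000 reads will contain many more distinct error sequences, but both filters work on proportions. An error making up 1% of the product stays near 1% however much I sequence. To be counted, it would have to reach 10% of a whole amplicon somewhere in the survey and also a tenth of the top variant in that snake. Ordinary sequencing errors and most chimeras fall well short of that, and extra reads only place them more reliably below the line.

Pooling by band brightness is therefore good enough, and there is no need to subsample to equal depth. I'll apply both filters as planned, report agreement between duplicate extractions as the genotyping repeatability, and compare snakes on their allele counts, summed across the co-amplifying loci.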